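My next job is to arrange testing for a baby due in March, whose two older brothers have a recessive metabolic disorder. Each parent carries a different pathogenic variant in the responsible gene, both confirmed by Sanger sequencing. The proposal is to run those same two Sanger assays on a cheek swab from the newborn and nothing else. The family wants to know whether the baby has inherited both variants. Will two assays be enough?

I should think about whether anything is lost by letting the parents determine what I look at. That goes wrong in a search for an unknown gene, when software demands a called variant from each parent. If it overlooks one parent's allele, the true gene drops out although the affected children have both variants called. In such a search I would begin with what the brothers share and work out origin later.

In this family, though, both alleles are established, and each has been confirmed in its carrier by the very assay I will use. I will read each position directly in the baby's traces. No step depends on a pipeline putting a variant on a list, so a wider search would add nothing to the question being asked.

Finding both variants will mean that the baby has inherited the disease genotype. Finding one will mean carrier status, and finding neither will mean that neither familial allele was passed on. I will book the two assays as proposed, with parental DNA as positive controls.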